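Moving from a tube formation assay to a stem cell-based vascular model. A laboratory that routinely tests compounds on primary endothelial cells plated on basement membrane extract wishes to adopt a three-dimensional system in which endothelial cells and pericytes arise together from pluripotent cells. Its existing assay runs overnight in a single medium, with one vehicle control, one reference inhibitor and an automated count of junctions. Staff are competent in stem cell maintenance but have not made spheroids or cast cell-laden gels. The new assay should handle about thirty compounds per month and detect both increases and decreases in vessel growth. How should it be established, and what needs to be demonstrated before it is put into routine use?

Adopt a published vascular organoid protocol, embedding day 5 aggregates in fibrin or collagen in 96-well plates and dosing for five days. Allow two months to master aggregation and casting.

Test every compound in serum-free medium with and without VEGF (50 ng/mL) plus FGF2 (20 ng/mL), each against its own vehicle, and accept hits from either. These factors tend to change early sprouting more than final vessel area, so titration may give no intermediate growth, yet a compound can abolish vessels in one medium and spare them in the other. Include sunitinib for inhibition and the supplements' effect on early sprouting for stimulation, and measure area, branching, pericyte coverage and viability.

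Before routine use, confirm that your line and format give networks in both media, otherwise using the lowest supplementation that works. Also confirm CD31-positive vessels with adjoining PDGFRβ-positive cells, uniform plates, vehicle CVs below about 20%, and potencies within threefold across three differentiations and two operators. Then run twenty blinded stimulators, inhibitors and inactives at full throughput with predefined criteria, alongside the old assay. Retain that assay for identifying direct endothelial effects.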